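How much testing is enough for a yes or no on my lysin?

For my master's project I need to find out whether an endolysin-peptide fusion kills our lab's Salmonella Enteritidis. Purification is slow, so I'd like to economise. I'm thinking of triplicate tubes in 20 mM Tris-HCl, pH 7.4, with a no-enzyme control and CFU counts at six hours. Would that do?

It would do for a yes, provided it repeats. It won't do for a no. There is a fusion, ENDO-1252/KL9P, that does nothing measurable to an Enteritidis strain in exactly that buffer, yet kills once you switch to HEPES or go up to pH 8.0. That's just one protein on one strain, but you can check yours fairly cheaply.

Use small volumes and run your triplicates in 20 mM Tris-HCl and 20 mM HEPES, both at pH 7.4 and 8.0. Aim for a million washed CFU/mL, 20 µM enzyme, little carried-over salt and 37°C. Give each condition an equal-volume storage buffer control. At six hours, work out how many logs each treatment sits below its own control, skipping conditions where the control dies.

If your usual buffer kills about as well as the best, stick with it. If another consistently wins by a log or more, or nothing kills, run all four with counts at 0, 3, 6 and 12 hours. Answer yes if any condition kills in independent cultures. If none does, drop the fusion and say what you tested.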